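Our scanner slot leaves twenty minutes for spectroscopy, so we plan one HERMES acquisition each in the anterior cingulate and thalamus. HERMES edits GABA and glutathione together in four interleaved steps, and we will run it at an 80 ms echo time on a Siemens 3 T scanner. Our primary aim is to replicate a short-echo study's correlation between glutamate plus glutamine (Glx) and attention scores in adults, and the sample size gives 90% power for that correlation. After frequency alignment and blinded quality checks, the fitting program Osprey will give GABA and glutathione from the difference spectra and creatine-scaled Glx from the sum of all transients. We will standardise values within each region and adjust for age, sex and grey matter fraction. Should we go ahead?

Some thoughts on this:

Two HERMES acquisitions of eight or nine minutes would nearly fill the slot once shimming is included, but they are feasible. Frequency drift threatens the subtraction used for GABA and glutathione more than it threatens a summed spectrum, and alignment with blinded quality checks addresses it. Tissue composition and creatine scaling could introduce variation between people, although adjusting for age and grey matter fraction should remove much of that.

The primary aim depends on something else, namely whether summed Glx at 80 ms ranks people as short-echo Glx does. Glutamate and glutamine have strongly coupled protons whose signals change shape and partly cancel as echo time increases. With a transverse relaxation time near 180 ms, about 64% of the signal survives relaxation at 80 ms, against 85% at 30 ms, before those coupling losses. The GABA editing pulse also perturbs their resonances in half the transients. A suitable basis set models the average behaviour, but cannot restore lost information separating Glx from overlapping signals. The fit may therefore look precise while tracking a somewhat different quantity.

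Standardising within regions removes a constant offset or scale factor, but cannot repair a changed ordering of participants. Healthy adults differ only modestly in Glx, so small measurement differences can reorder them substantially. If the two measures correlated at 0.5, for illustration, a true attention correlation of 0.30 could shrink to about 0.15. A sample giving 90% power for the former would have under 40% for the latter, leaving a null result uninterpretable as a replication.

The protocol should change before scanning starts, because weak agreement is a substantial risk, even though some labs find better agreement than others and the size of the risk here is uncertain. Acquire a short-echo spectrum in each voxel, matching the original sequence, and make that the primary Glx measure. At a two-second repetition time, 64 transients take just over two minutes per region. Recover that time by restricting HERMES to one region, with GABA and glutathione kept as secondary outcomes.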